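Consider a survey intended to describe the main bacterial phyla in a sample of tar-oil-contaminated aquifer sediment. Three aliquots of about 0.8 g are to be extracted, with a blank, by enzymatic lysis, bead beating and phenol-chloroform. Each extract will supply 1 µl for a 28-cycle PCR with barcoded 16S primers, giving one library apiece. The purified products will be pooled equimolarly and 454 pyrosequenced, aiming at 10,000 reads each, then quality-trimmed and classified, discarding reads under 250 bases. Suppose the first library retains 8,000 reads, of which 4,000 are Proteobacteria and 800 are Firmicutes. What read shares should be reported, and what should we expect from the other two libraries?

The arithmetic gives me 4,000 out of 8,000, or 50%, and 800 out of 8,000, or 10%. What could make the other libraries differ?

I'll start with chance in amplification and sequencing. At this depth, the 95% sampling margins are about 1.1 percentage points for Proteobacteria and 0.7 for Firmicutes. Early PCR randomness could shift shares by ten points if only tens to a hundred templates entered the reaction. However, a microlitre that gives a good product in 28 cycles probably contains thousands or more, and each phylum sums over many lineages. Randomness should therefore affect rare taxa far more than these two groups.

The libraries also come from separate sediment aliquots, so patchiness and co-extracted tar or humic inhibitors need not cancel. To change the overall picture, one aliquot would need a substantially different community, or so little amplifiable DNA that contaminants competed. That is unlikely for 0.8 g portions of one mixed sample, and weak amplification or product in the blank would flag the latter. Moderate inhibition mainly lowers yield, which equimolar pooling evens out.

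Finally, lysis efficiency, primer matching and 16S copy number differ among taxa. Firmicutes spores, for example, may be under-extracted even with enzymes and bead beating. These biases are shared by all three libraries, so they won't spoil agreement, but they don't cancel between reads and actual cells. That limits what I call the percentages without changing them.

I would report 50% Proteobacteria and 10% Firmicutes among the first library's retained reads, with 40% other or unclassified. I expect the other two to show the same ranking and shares within a few points, roughly 45–55% and 7–13%. Once they are in, I'd give the mean and spread across the three extracts as relative 16S read abundances.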